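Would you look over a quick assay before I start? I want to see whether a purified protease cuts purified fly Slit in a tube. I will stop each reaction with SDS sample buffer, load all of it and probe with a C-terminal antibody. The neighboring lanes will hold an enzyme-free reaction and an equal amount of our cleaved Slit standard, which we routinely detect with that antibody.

Your design is sound. Missing Slit-C is misleading in some embryo extracts, where it seldom appears despite cleavage. Since labs report different outcomes, people using extracts should test theirs with antibodies to both ends, looking near 40 and 80 kDa.

You discard nothing, and your standard shows whether the fragment transfers and is recognized, so one antibody is enough. Run the lanes as planned. With the standard visible, score an enzyme-dependent fragment as cleavage, and unchanged full-length Slit without a fragment as no detectable cleavage.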